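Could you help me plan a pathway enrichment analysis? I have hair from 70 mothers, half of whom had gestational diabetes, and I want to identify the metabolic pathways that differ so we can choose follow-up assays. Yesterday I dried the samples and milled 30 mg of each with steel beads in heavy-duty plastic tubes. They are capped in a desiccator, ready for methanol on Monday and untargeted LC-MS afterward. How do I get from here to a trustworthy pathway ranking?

Your ranking depends first on getting the powder out of those tubes before Monday's methanol. The beads will have scratched the walls, heavy-duty or not, and solvent would leach contaminants that can suppress metabolite signals. A pathway whose members fall below detection may look uninvolved, and no later filtering will recover them.

Pour each dry sample into a clean, tared tube, holding back the beads, and note the weight. Don't chase the remainder with a spatula or a rinse. Add 1 mL of methanol to the new tube, sonicate for an hour in an ice bath, and continue your workup.

Prepare milled blanks with a mock transfer too. How much transferring helps is poorly documented, so extract a few other blanks in their milling tubes and compare the backgrounds.

Once you have data, remove features under three times the transfer blank and look for polymer series from stray debris. Divide intensities by the weights you noted, because the original 30 mg no longer applies. Then compare groups, annotate features and test enrichment, using the metabolites you could detect as the reference set.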